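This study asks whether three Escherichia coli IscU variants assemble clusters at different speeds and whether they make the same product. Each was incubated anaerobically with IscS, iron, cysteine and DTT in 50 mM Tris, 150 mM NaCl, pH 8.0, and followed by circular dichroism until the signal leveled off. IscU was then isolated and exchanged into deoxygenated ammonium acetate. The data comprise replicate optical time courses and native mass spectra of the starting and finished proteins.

We will analyze both data sets as collected. Ammonium acetate compromises assembly kinetics when IscS has to work in it, as happens when a running reaction is infused into the spectrometer. That design calls for ammonium formate and an optical check of the remaining inhibition. Here, all catalysis took place in Tris/NaCl, and the protein met acetate only after assembly had ended, so no buffer change is needed.

For speed, we will fit the initial linear portion of each circular dichroism trace, normalize the slope by IscU concentration and path length, and report each variant's mean and variation across replicates. These rates will describe the stated assay conditions.

For product identity, we will deconvolute the spectra and subtract the corresponding apoprotein mass. A gain of roughly 174–176 Da will be treated as consistent with one [2Fe-2S] cluster and checked against the optical evidence. Steps of 32 Da will be listed separately as probable sulfur adducts. Cluster occupancy will be regarded as approximate, because some cluster may be lost during isolation or ionization.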